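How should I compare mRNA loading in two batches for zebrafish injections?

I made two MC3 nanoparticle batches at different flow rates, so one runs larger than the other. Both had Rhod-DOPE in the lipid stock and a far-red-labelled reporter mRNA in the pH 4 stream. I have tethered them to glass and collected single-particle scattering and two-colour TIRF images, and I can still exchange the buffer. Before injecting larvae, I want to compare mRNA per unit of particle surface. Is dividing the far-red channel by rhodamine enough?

Accepted answer:

That division will probably give you something proportional to mRNA per unit volume. Although Rhod-DOPE is a phospholipid, its signal in this type of particle grows roughly as radius cubed. It carries a negative charge, so protonated MC3 likely packs it inside with the mRNA at pH 4. At equal internal RNA concentration, doubling the radius doubles the RNA per area, yet your ratio would barely move.

For a surface denominator, remake the batches with a labelled PEG-lipid. You can also calculate area from an independent radius, and test your dye along the way:

1. Image scattering while stepping from 0 to 30% iodixanol. Normalize to silica beads of known size and fit each particle's radius and refractive index with a Rayleigh–Gans–Debye model. Drop bad fits and sizes at which scattering no longer increases.
2. Correct both scattering and fluorescence for evanescent decay, or big particles will look too dim. For fluorescence, divide by the mean of exp(−z/d) over the particle, with z the height and d the intensity decay length.
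3. Handle RNA-free particles separately. They could be about a tenth of the spots.
4. Within each batch, fit log intensity versus log radius, calling the RNA slope a and the dye slope b. Values near 2 mean area, and values near 3 mean volume.
5. Evaluate (r₂/r₁)^(a−b) to see how your ratio depends on size. For a doubled radius, expect about 1 with Rhod-DOPE and about 2 with the PEG label.
6. Cross-check with log dye versus log RNA. Evenly loaded particles give 1 for a volume marker and 2/3 for a surface marker.

Then compare corrected RNA intensity divided by 4πr². The charge explanation has not been tested directly and few formulations have been examined, so keep a PEG-label batch as proof that your setup can detect area scaling.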